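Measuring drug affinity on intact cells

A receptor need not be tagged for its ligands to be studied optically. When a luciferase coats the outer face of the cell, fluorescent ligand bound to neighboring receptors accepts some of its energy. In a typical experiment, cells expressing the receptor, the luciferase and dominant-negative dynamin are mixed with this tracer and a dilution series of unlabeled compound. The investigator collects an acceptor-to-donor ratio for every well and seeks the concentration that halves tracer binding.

Carry out the two-hour incubation on ice unless room temperature is known to suit the receptor and competitor. Dominant-negative dynamin offers incomplete protection: it inhibits internalization, but receptors can still reach the surface, where any gain in density adds to the signal.

The β2-adrenergic receptor illustrates the consequence. At room temperature, dilute ICI118,551, an inverse agonist, increases the ratio, and displacement dominates only at higher concentrations. A sigmoid describes this shape poorly. On ice, the curve is normal. The effect is documented for this pair alone, and drug-induced movement of receptors to the surface is only a proposed mechanism. Several receptors, including angiotensin AT1, give ordinary curves without chilling.

For an unfamiliar pair, prepare one plate at each temperature and read promptly. Subtract the tracer-free ratio, set tracer alone to 100%, and look for reproducibly higher values. Never delete these or conceal them with a fixed plateau. If cold removes the rise, adopt it. If the rise persists, test for optical interference in cells without transfected receptor. Because cold slows binding and may alter affinity, confirm the IC50 with a longer incubation and state the temperature.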